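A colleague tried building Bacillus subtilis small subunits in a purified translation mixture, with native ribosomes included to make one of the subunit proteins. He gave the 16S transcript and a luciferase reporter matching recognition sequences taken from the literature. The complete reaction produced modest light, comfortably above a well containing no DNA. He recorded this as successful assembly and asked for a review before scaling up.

Native ribosomes could have made that light, which a DNA-free blank cannot reveal. First give them the borrowed reporter and a normal reporter separately, without the 16S template. Divide the first background-corrected output by the second to obtain leak. E. coli results are mixed, ranging from undetectable to about 10%, so Bacillus needs its own check.

If the reporter leaks, try complementing both the standard strong Shine–Dalgarno sequence and its 16S partner, preserving spacing, then retest with each subunit type. Native ribosomes must ignore the reporter, but new subunits may read other messages.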